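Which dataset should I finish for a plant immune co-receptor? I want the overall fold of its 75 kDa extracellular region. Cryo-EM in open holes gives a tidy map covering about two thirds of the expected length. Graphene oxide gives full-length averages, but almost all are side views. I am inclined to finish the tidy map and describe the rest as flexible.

That would assign the majority's appearance to every particle. Your open holes may also hold a few complete molecules, facing ways that graphene oxide misses.

Take all the open-hole picks, rejects included, drop the dominant short classes, and rerun 2D classification with more classes until no new full-length views emerge. Don't rely on 3D sorting, which can miss the distinction. Merge detailed, complete classes with the graphene oxide particles if their angles are complementary.

Evidence is limited, so count what you recover. Should gaps persist, test a 30–35° tilt, which sacrifices signal but sometimes helps.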